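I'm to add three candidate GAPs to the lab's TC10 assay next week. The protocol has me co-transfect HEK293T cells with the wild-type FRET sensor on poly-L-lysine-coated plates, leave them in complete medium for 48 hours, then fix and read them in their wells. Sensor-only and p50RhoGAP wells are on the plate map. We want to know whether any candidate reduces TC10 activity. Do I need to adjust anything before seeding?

I'm looking for a decrease, so I need the sensor to start high. When wouldn't it? In HEK293T cells that have been serum-starved, trypsinized and chilled, the TC10 sensor reads at baseline, and a working GAP would look like a dud. If this were that kind of cuvette assay, I'd have to rethink it.

But these cells stay in complete medium and never leave their wells. Fixed as an attached monolayer, they give a nearly fully active reading, and GAPs measurably lower it. The protocol already provides the range I need, and p50RhoGAP is a suitable positive control because it brings the signal down under exactly these conditions.

That makes the bench work routine. At 48 hours I'll apply 1.0% formaldehyde in PBS for 15 minutes, do two PBS washes and go directly to the reader. Then I'll calculate acceptor over donor emission and see which candidates fall below the sensor-only wells. I'll seed on Monday and run the protocol as written.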